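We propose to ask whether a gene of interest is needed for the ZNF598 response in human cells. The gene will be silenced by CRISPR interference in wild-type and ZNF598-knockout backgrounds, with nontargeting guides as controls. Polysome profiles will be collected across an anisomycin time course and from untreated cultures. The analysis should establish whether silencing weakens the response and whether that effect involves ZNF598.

The primary outcome will be the anisomycin-induced redistribution from polysomes into 60S and 80S, which ZNF598 loss can suppress. Requiring halfmer loss would risk a false negative, since these cells can retain halfmers without ZNF598.

For every culture, we will subtract untreated polysome, 60S and 80S areas from the treated areas. The two nontargeting controls will determine which of these changes are scored: each must clearly differ between wild type and knockout. We will not assume that the knockout's changes are zero. If no signal discriminates, we will retune dose and timing or move to a poly(A) stalling reporter.

Halfmers will be presented separately. Should silencing produce extra halfmers, we will score that increase only if the knockout shows that it requires ZNF598.

We will then compare silenced and nontargeting cultures within each background. If silencing weakens the selected changes in wild type but has no effect in the knockout, we will conclude that its effect requires ZNF598, while allowing that the gene may act upstream through ribosome traffic.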